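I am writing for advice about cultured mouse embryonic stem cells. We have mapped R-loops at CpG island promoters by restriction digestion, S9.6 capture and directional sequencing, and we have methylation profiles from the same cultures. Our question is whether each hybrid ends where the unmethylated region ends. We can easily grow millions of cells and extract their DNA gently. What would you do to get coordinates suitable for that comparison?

Maps like yours are produced by breaking DNA and collecting every piece that contains a hybrid. Flanking duplex comes along, so peaks widen toward restriction sites. Because those sites depend on base composition, they could create a misleading relationship with island borders.

The key decision is to fragment with mung bean nuclease. It degrades the displaced strand and cuts where hybrid meets duplex, yet largely preserves the hybrid. S1 sounds interchangeable, but it can give shifted boundaries and less faithful strand-specific profiles. It might work after optimization, but simply shortening the incubation is not a dependable remedy.

1. Set up purified DNA with 5 U of mung bean nuclease in 100 µl and leave it overnight at 37 °C. That amount was worked out for plant DNA and TaKaRa enzyme, so bracket it for your load and supplier. Keep the dose that tightens edges while retaining familiar peaks.
2. Recover the DNA by phenol-chloroform extraction.
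3. Sonicate it to approximately 250 bp.
4. Capture hybrids with S9.6, then prepare and sequence a single-stranded DNA library.
5. Find read-start pileups above the random background from sonication, and compare these with your methylation borders.

Before interpreting them, show that RNase H pretreatment abolishes enrichment. Process a restriction-digested aliquot too. The new peaks should match it in locus and strand, generally be narrower, and end within 5 bp of a restriction site much less often. Also assemble a synthetic half R-loop with a defined junction. Treat 10 ng with 20 U for ten minutes at 37 °C, immunoprecipitate and sequence it, and confirm that the first bases of reads gather at that junction.

Avoid claiming agreement to the base. Evidence for such accuracy is slim, the restriction comparison shares any S9.6 bias, and every coordinate averages over many cells.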